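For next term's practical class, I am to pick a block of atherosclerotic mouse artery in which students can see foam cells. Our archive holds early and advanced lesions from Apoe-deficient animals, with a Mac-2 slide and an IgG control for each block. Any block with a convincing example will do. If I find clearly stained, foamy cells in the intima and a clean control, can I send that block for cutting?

The usual approach is to look for Mac-2 staining, whose flaw is that it passes over many CD68-positive cells, especially in advanced plaques. That would matter if I were estimating macrophage content or comparing stages, and I would then co-stain for CD68.

Here I only need foam cells to be present. Unstained neighbors cannot cancel the ones I can plainly see, and I am claiming nothing about amounts or about the blocks I pass over. I'll confirm the foamy appearance, check the control and send the first convincing block.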